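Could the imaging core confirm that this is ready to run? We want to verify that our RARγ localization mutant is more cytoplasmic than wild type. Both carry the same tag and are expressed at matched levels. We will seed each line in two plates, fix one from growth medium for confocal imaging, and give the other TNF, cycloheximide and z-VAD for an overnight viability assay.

A nuclear protein in the cytoplasm, in a project on cell death, always makes us read twice. Some lethal treatments displace several nuclear proteins together, and a single stain makes that look specific. Your cocktail releases both RARγ and its paralog RARα, so in treated cells you could credit the mutation with a shift that the drugs had produced.

That confusion requires the imaged cells to have met the stimulus, however, and yours go straight from growth medium into fixative. Only the viability plate is treated.

Wild type is therefore the right comparison, and you can go ahead. Image both lines with identical settings, subtract background, and compare the share of total signal that lies in the cytoplasm.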